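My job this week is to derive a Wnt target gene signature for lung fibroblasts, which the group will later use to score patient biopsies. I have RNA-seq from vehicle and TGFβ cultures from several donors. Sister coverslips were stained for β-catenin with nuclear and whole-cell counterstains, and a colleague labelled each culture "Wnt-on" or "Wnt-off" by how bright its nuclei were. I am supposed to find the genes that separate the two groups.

Everything rests on those labels, and I don't trust them yet. A nucleus can be bright simply because TGFβ has filled the whole fibroblast with β-catenin, with no canonical transcription behind it. My signature would then be a list of TGFβ genes under the wrong name, and every biopsy score would inherit the mistake.

So I'll rescore the coverslips first. For each cell, I need mean β-catenin inside the nucleus and in the rest of the cell. I'll take the matching secondary-only background off each, divide the nuclear value by the cytoplasmic one, and compare each treated culture's median with the same donor's vehicle. Both intensities stay in my table. I also need APC knockdown and non-targeting coverslips, as there is no universal cutoff to borrow.

A culture remains a candidate for "on" only if its ratio rose along with its nuclear signal. Labs disagree about what TGFβ does here, so I'll check AXIN2 in our own counts, provided serum was matched. LEF1 and TCF7 won't help, because TGFβ can lift them without activation. If the labels fail, I'll ask for Wnt-stimulated cultures before building anything.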